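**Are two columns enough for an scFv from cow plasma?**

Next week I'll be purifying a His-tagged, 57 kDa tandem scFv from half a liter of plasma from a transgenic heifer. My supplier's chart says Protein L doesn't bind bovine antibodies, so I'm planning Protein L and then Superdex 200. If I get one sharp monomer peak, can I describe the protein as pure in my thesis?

**Best answer:** Calling that peak pure would count cow protein as product. Despite your chart, Protein L capture from this plasma brings bovine IgG, albumin–product complexes and kappa light chain. Neutralize the eluate, exchange it into phosphate-buffered saline at pH 7.2, and run it through Protein G. Most IgG sticks, and your scFv is in the flow-through. Superdex 200 then leaves little albumin, but a kappa species (about 50 kDa on nonreducing gels) stays with the monomer. Add the column, and write "monomer with residual bovine kappa chain" in your thesis.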